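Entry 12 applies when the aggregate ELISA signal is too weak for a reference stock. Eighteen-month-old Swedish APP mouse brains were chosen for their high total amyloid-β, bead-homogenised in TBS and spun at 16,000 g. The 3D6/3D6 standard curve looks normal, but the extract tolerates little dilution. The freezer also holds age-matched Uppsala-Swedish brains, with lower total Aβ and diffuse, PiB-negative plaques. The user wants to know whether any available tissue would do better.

A quick verdict that the richest tissue has already been tried would dismiss the likeliest solution. Much of the Swedish line's Aβ lies in dense cores that pellet. Uppsala-Swedish Aβ aggregates rapidly into loose deposits, which probably release fragments that survive a 16,000 g spin. That line can give more signal despite holding less Aβ and fewer small oligomers. The evidence is limited, so confirm the remedy before using up tissue.

Extract both lines identically and divide each supernatant. Spin one portion at 100,000 g, then assay all portions in dilution series. Calculate the sedimentable share from the concentrations as 1 − C100/C16. Switch lines if Uppsala-Swedish tissue gives a larger product of 16,000 g supernatant volume and dilution factor at the target signal.

If its sedimentable share is high, omit further clarification, mix during dispensing, compare the first and last aliquots, and check signal after freezing. If the stock must remain soluble at 100,000 g, expect the ranking to reverse and favour the Swedish line. Retest after any change of antibody.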